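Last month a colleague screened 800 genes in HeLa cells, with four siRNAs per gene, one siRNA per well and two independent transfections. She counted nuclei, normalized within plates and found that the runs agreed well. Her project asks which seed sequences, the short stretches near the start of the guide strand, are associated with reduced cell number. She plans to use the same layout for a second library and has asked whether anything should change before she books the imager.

Her layout should stay as it is. Four wells per gene can be poor value when their only use is an average for ranking genes. In that situation, duplicate pools can perform comparably with a quarter of the wells, leaving room for additional sequences. Reports on this conflict, so even then one should try both formats on some genes and compare them with another vendor's reagents.

Her question, however, concerns seeds. Each count must be traceable to one guide strand, and a pool would put as many as four different seeds behind a single measurement. The differences between sequences are the very thing she is studying.

She should screen the second library individually and in duplicate, normalize as before, and average the two scores for each siRNA. She can then group siRNAs by guide positions 2–8 and look for seeds that lower cell number across unrelated target genes. Seeds represented only once or twice need more siRNAs before she draws conclusions. She can go ahead and book the imager.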